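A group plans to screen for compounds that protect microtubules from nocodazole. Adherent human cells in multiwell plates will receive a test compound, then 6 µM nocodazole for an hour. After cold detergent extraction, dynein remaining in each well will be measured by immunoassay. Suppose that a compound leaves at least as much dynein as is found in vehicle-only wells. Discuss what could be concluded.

Model answer. The assay uses all the retained signal as a proxy for one structure. Such a proxy reads high whenever something else contributes, especially when the intended source is scarce. A generous DNA yield from freshly harvested gut parasites, for instance, can contain almost no parasite DNA, probably because host and bacterial DNA survives cleaning.

These wells retain nuclei as well as microtubules. Dynein on nuclei would be scored as preserved polymer, so an inactive compound could appear fully protective.

Indeed, nocodazole alone lowers residual tubulin while raising dynein, dynactin, BICD2 and LIS1, apparently because they relocate to the nuclear envelope. Vehicle wells cannot correct for a background that the drug induces. The supposed result therefore gives no evidence of protection.

The group should measure residual tubulin instead, and include nocodazole-only wells to confirm that it falls. Hits should retain more tubulin than those wells and show intact microtubules on staining. Dynein should serve neither as the readout nor as its normaliser.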